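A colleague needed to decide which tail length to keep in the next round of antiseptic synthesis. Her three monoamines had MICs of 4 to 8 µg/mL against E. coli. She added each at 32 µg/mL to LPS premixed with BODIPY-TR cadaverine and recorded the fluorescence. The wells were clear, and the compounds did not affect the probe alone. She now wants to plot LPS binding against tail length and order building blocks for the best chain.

The order should wait, because these readings may put the chains in the wrong sequence. Her dose is four to eight times the MIC. With surfactant-like monoamines, fluorescence can peak near the MIC and decline from about twice that, probably because freed probe gathers in mixed amine–LPS micelles and quenches itself. The decline differs between compounds, so her best binder could look worst. Clear wells and LPS-free controls cannot exclude this, and neither can staying below the critical micelle concentration.

She should repeat the assay at one eighth, one quarter, one half and one times each MIC, where displacement can already be substantial. That range has limited support, so she should first take one compound to four times its MIC under identical conditions to find the peak.

Each response is 100 × (F − F0)/(Fref − F0), where F is the sample, F0 is LPS plus probe, and Fref follows addition of 60 µg/mL colistin. She should report declining points but plot only rising responses, compared at equal molarity, against tail length.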